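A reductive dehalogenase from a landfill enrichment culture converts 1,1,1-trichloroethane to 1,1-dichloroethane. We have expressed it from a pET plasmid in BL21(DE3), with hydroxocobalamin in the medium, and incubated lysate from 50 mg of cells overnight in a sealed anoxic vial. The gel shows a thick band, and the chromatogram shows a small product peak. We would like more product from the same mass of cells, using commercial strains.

Product per cell mass is approximately P × f × k × t, where P is enzyme per cell mass, f is the fraction folded with cobalamin and both [4Fe-4S] clusters, k is turnover rate, and t is time. Strong T7 expression raises P but can leave f tiny. Therefore target f by switching to trc in DH5α, which can yield severalfold more product. Since f also depends on imported cobalamin, add high-copy pRSFDuet carrying btuCEDFB, which can double loading even without T7 polymerase. Evidence is sparse, so verify against BL21(DE3) with matched plasmids and against an empty helper.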